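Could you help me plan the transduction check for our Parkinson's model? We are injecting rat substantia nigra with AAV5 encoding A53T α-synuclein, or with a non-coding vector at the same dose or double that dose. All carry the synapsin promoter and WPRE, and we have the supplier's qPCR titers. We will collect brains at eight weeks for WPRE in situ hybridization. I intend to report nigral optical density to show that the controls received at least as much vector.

Base your delivery claim on anatomical spread and vector DNA. Optical density will probably make your controls look underdosed, because non-coding RNA tends to stay punctate while coding RNA fills the cell. The likely cause is nuclear retention or faster decay. Even your double dose may look weaker, and losing half or more of the dopamine neurons to synuclein need not close the gap.

1. Retiter both stocks by droplet digital PCR and dose from those values. The qPCR figures can differ roughly twofold.

2. Write into the protocol that faint, dotted control labeling is compatible with equal delivery. Rule out a shared intensity cutoff and any normalization of outcomes to density.

3. Set your detection threshold on pilot sections and uninjected tissue so that single puncta register above background.

4. Across serial sections, outline the nigra and the territory containing any labeled cells. Calculate coverage as labeled territory inside the nigra divided by total nigral area. Do not substitute positive pixels, which depend on how full each cell is.

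5. Image at high magnification with a nuclear counterstain and record whether cells are dotted or filled. Compare density only among rats given the same construct.

6. To support "at least as much vector" quantitatively, add rats for nigral vector DNA measurement before degeneration starts.

Faint puncta throughout the nigra are consistent with a good control injection, whereas missing or misplaced labeling calls for checking the surgery and assay. Your double dose should label a wider territory. Do not increase it to match the synuclein signal, since null vectors can cause gliosis at higher doses.

The evidence is narrow and gives only the direction of the difference. The threshold, coverage and DNA steps are reasoned precautions that have not been validated, so try them in your pilot first.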